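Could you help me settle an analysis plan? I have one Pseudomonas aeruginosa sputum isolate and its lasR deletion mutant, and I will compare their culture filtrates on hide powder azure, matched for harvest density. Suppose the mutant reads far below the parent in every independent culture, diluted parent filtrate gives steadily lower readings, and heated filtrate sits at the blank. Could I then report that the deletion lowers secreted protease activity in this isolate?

Yes. With those results, you can report the drop from the hide data.

The trouble with hide arises when a lasR mutant reads about the same as its parent. In some clinical backgrounds, for unknown reasons, hide misses a loss that is plain on casein or elastin. Your mutant would read clearly and repeatedly below its parent, so the loss would not have been missed. Go ahead with the ordinary comparison.

1. Grow the parent and mutant side by side in the same medium, and treat each independent culture as one replicate.
2. Record OD600 at harvest, filter the supernatants, and dilute them with medium to correct for differences in density. Thaw any frozen aliquot just once.
3. Run both strains in the same hide assay, together with a medium blank and filtrate inactivated at 95°C for 10 minutes.
4. Include your dilutions of parent filtrate in that run, so that you can show the signal falls when there is less activity.
5. Subtract the blank from every reading. Divide each corrected mutant value by the corrected value of the parent grown beside it, and report the ratios with their spread. Describe these as ratios of signal unless the dilutions show that signal is proportional to activity.
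6. Name the substrate, the isolate and the growth conditions in your conclusion.

Keep the claim to this background. Success with your pair would not show that hide can detect the loss in another isolate, even another one from sputum. If the project later takes in more backgrounds, run their parent and mutant pairs on both hide and skim milk agar before depending on hide for them.

For the present question, you need no second substrate. Accept the drop, and report that deleting lasR reduces hide-degrading activity in this isolate under your conditions.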